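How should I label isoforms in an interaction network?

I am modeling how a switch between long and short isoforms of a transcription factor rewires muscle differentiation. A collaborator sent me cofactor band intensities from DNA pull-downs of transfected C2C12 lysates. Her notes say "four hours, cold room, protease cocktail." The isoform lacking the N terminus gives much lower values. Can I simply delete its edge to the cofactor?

These intensities arise after hours in active lysate, so they reflect bait survival as well as binding. Shortened proteins can be selectively destroyed there, since ordinary cocktails largely spare the proteasome. Rescaling cannot fix a mostly missing bait, so leave the edge undecided. Request a rerun with 20 µg/mL fresh MG-132 supplementing the cocktail in all samples. How often this matters is unknown, so ask for before-and-after blots of whole reactions, with and without it, to confirm stable protein. Also obtain cofactor inputs and the DNA site's layout, since either can shift recovery.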